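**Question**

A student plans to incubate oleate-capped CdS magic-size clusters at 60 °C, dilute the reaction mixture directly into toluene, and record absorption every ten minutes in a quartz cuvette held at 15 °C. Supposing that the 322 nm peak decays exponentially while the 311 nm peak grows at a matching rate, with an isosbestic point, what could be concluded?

**Model answer**

With such changeable particles, one must ask whether handling produced the observed forms. That needs an intervening step capable of altering them. Purification to a powder is one, since it can turn oleate-capped clusters into quantum dots. Findings vary among labs, but powders are better made with phenylacetate, kept at controlled temperature and checked spectroscopically.

This sample is never purified, and oleate is suitable for solution kinetics. The temperature-driven switch is itself the subject of the measurement. The result would support apparent first-order conversion of the 322 nm isomer into the 311 nm isomer. The student should keep oleate, fit the decay, and report the half-life for that medium at 15 °C.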